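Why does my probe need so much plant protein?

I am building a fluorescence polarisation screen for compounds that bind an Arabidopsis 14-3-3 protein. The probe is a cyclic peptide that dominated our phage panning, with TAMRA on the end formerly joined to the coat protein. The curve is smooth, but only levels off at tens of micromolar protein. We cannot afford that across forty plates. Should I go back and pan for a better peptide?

Most people would repeat the titration with fresh protein and then pan again. Neither tells you whether TAMRA is spoiling a good peptide. An end that accommodated a coat protein can still respond badly to a dye, and every repeat measures the same conjugate.

First order two variants, one bare and one with TAMRA on a short spacer at the opposite end. Get the bare peptide's Kd by surface plasmon resonance. Then titrate protein into roughly 1 nM of each fluorescent version, fitting anisotropy to the bound fraction [S − √(S² − 4RL)]/(2L). R and L are total protein and probe, and S = R + L + Kd.

Screen with a version whose Kd falls within a few-fold of the bare peptide's. If only the bare one binds tightly, try another dye or linker and retest. If it is weak too, look for another hit, since multivalent phage can enrich poor binders.

The penalty can reach a hundredfold, although there is too little evidence to say how common that is or which end is usually safer.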